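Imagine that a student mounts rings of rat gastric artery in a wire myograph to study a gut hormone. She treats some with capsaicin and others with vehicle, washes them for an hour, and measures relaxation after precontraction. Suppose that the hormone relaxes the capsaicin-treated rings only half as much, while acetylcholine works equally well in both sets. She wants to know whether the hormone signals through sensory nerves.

1. Does the acetylcholine result exclude endothelial changes?

No. Capsaicin can suppress endothelial nitric oxide (NO) behind a compensating prostanoid, as it does in rat mesentery. Gastric arteries need their own test.

2. How should she test them?

At the same hour, she should compare both sets using 100 nM acetylcholine for one minute. She first adds 10 µM indomethacin (15 minutes, maintained) and contracts with 70 mM KCl replacing sodium, which isolates NO-dependent relaxation.

3. What follows?

Preserved relaxation supports her neural interpretation. If it falls, she should confirm nerve involvement without capsaicin before claiming it.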